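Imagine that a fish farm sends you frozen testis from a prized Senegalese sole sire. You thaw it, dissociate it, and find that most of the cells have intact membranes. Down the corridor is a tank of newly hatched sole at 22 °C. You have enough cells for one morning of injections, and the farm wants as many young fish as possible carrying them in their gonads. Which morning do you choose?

Nearly everyone picks the earliest morning on which the needle will go in, reasoning that an immature immune system will tolerate the graft. Yet sole incorporate these cells best as metamorphosis starts, possibly because the gonad admits them only for a short time. Success is then around a quarter, whereas well before or after it is a tenth or so at best. So inspect your tank every day, and inject when larvae approach 5.2 mm and begin transforming, at about day 10. That date has limited support, so check adjacent days when more cells become available.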